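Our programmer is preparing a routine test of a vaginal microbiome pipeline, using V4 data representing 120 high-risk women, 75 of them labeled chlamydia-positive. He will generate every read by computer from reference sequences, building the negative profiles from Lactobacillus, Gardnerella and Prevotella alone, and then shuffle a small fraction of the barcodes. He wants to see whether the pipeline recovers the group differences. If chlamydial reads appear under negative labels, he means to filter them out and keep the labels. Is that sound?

Yes, it is. Filtering like this is unsafe with real swabs from high-risk women, where a limited number of qPCR-confirmed cases show that the reads can reflect chlamydial DNA missed by the clinical test. Here no specimen or diagnostic test exists. He defines each profile's contents himself, and the negative profiles contain no chlamydia, so any such reads must have arrived through his barcode shuffle. He should remove them, keep all 45 negative labels and run the group comparison as intended.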